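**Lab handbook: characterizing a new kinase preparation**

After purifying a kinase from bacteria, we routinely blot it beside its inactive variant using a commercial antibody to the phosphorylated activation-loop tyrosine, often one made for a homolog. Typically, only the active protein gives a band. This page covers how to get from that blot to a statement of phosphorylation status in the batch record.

1. **Include a tyrosine-to-phenylalanine mutant of the site, expressed identically.** The inactive variant lacks all autophosphorylation and cannot locate a phosphate. Homology and citations cannot either: anti-phospho-HIPK2 (Tyr361), used for DYRK1A Tyr321, also detects bacterial DYRK1A-Y321F.
2. **Probe all three proteins with candidate antibodies and a general phosphotyrosine antibody.** Catalog descriptions do not guarantee performance.
3. **Divide phospho-signal by total kinase, using the inactive lane as background.** Omit near-background totals, which make ratios unstable.
4. **Record "not site-specific" if the site mutant reacts.** Never derive occupancy by subtracting it from wild type, because the mutation can affect catalysis.
5. **If the site mutant is blank, confirm that it autophosphorylates elsewhere before naming the residue.** An inactive protein would also be blank.
6. **Use tandem mass spectrometry when an important site stays uncertain.** It locates phosphate independently of antibodies.
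7. **With only the equally loaded active and inactive pair, enter "tyrosine autophosphorylation, residue not identified" and the antibody's name.** This records active folding without overstating the result. List published mapping separately.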